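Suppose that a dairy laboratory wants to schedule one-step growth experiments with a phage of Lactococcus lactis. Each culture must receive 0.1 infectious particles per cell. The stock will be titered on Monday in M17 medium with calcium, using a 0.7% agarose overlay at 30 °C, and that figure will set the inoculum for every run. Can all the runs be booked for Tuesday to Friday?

The whole week rests on a number obtained in a firm gel and then applied in liquid. Firm gels can keep infectious particles from forming visible plaques, probably by slowing their spread, yet those particles remain able to infect in broth.

If that happens here, Monday's titer will be low and every culture overdosed. A fourfold undercount would turn the intended 0.1 into 0.4. The evidence comes from a coliphage and is thin, so for this dairy phage the error is a suspicion that needs testing.

Book the test first. With the coliphage, overlays of 0.5–0.75% can understate titer severalfold, and agarose is no improvement on agar: at 0.3% it gives about half the plaque width and fewer plaques. Begin with 0.3% ordinary agar over a 1.5% base, and plate the same dilutions in 0.2% and 0.5% agar and in the planned overlay. Use duplicates in three independent trials, with equal volumes and host densities. The comparison should show where further softening stops adding plaques. Choose a reliably setting overlay on that plateau, calculate the inoculum from its titer, and then schedule the runs.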